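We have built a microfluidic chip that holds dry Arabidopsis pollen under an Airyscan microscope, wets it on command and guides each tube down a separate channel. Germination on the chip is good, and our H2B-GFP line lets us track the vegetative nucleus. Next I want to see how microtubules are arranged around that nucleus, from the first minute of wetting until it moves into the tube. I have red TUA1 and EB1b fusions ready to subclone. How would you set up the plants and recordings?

Change the red marker before you subclone. Tagged tubulins give mostly diffuse fluorescence in Arabidopsis grains, even when pollen isoforms are expressed from their own promoters in the matching mutants. Tagged EB1b remains cytoplasmic. Better resolution is unlikely to rescue either, whereas the MAP4 microtubule-binding domain (MBD) labels both stages you need.

1. Assemble LAT52::mCherry-MBD in a binary vector such as pCAMBIA1300, keeping mCherry at the N-terminus. Check the domain's origin before ordering, as the pollen version has been described as Arabidopsis-derived although conventional MAP4 is mammalian.
2. Transform wild-type plants. Keep moderately fluorescent lines with filaments in both hydrated grains and tubes, because good tubes do not guarantee good grains.
3. Cross in H2B-GFP and make both markers homozygous.
4. Compare both stages with anti-β-tubulin staining of wild-type pollen, and discard lines with excess bundling. Expect approximate agreement. Tubes grow almost normally without microtubules, so healthy growth cannot substitute for this step.
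5. Verify normal germination, tube growth rate and seed set. Perfuse 1.5 μM oryzalin through a spare chip and look for filament loss after about 15 minutes.
6. Begin recording while the grains are dry, then admit medium. For a reference, image dry grains in a humid dish and add germination medium containing 0.5% agarose.

Dry grains will look diffuse. Within a minute or two of wetting, faint filaments should appear around the vegetative nucleus and sperm cells, later forming a central cage. Expect them to enter the tube when it is roughly 6.5 μm long. Longer tubes should have shank bundles, short subapical filaments and an almost empty apex.

The evidence is limited and qualitative, and other groups have had mixed outcomes, so complete these checks in your own system. MBD may also favour certain microtubules or subtly change dynamics. You can cross-check the tube observations with mScarlet-TUB4 or mScarlet-TUB9.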